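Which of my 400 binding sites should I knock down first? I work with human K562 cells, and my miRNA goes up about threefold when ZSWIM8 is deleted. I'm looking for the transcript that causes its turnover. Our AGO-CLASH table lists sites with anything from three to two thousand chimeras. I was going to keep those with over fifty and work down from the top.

Drop that cutoff, since it could remove your trigger. A big count may just mean an abundant transcript or easy ligation. Accept the chimeras as binding evidence, then select UTR or noncoding sites having an exact seed match, under eight consecutive mismatches beyond it, and an unbroken run of at least six pairs among the miRNA's last 13 bases. Insist on positive vertebrate phyloP at both paired regions. Order survivors by minimum free energy for just the miRNA's 3′ portion, strongest first, because that pairing usually drives decay. This hasn't worked equally well for everyone, so see where CYRANO lands for miR-7.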